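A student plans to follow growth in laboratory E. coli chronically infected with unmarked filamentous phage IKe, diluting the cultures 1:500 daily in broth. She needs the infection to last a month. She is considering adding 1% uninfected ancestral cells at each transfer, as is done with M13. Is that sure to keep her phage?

Monitor titres and freeze samples, trying the addition only in parallel or after loss appears.

**What can go wrong without it?** M13 can vanish from most passaged populations while growth stays fast. IKe might too.

**Is success certain?** No. It maintains M13 diluted 1:100 daily, but her phage and regime differ.

**What if titres fall?** She should challenge PCR-negative colonies with ancestral phage. If they resist, she should consider a selectable phage marker. Otherwise, she should restart from phage-positive stock with and without the addition, matching controls because it adds gene flow and horizontal transmission.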